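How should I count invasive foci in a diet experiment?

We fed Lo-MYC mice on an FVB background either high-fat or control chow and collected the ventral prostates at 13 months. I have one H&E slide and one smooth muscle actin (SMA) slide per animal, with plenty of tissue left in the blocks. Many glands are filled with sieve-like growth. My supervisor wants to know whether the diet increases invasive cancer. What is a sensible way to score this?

Most people start by counting every gland without an SMA ring as cancer. That inflates the total, because your sieve-like glands, probably cribriform prostatic intraepithelial neoplasia (PIN), often shed nearly all their muscle while still in situ. Their basal cells last longer.

Go back to the blocks and stain neighboring sections with H&E, for SMA, and for keratin 5 or p63, checking that benign glands show basal staining. Wherever muscle is missing, search the border for flattened basal cells.

A cribriform gland with some basal cells and no entry into stroma is still PIN. Small buds entering stroma through an SMA gap are apparent microinvasion, and you should note their basal status. Reserve unequivocal carcinoma for glands that infiltrate stroma or fat and have no basal cells, confirmed at a second level. Compare the diets on those last two counts separately.

Don't dismiss buds with modest nucleoli, since microinvasion arises from cribriform lesions and looks less atypical than PIN.

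These criteria have no established error rates, so score a few mice with and without basal stains to gauge your overcalling.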